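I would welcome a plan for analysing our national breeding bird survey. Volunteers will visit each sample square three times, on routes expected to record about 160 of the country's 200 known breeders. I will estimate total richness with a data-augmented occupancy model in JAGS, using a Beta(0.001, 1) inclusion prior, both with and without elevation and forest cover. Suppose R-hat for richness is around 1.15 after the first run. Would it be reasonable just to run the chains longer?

Recording 160 of 200 breeders leaves about a fifth of the list undetected, so yours is an incomplete survey. The richness R-hat values that can outlast very long runs, from above 1.5 up to infinity, arise in JAGS simulations with your prior when few or no species are missed. Sparse simulations escape them, and the little evidence available from incomplete real surveys points the same way. With your coverage and a value of only 1.15, running longer is reasonable.

1. Look at each chain's richness trace, as you would for any R-hat above 1.1. You want chains that move across overlapping ranges.

2. Check the community-level occupancy and detection parameters separately, including the elevation and forest coefficients where you use them. Lengthen the burn-in if the early draws are still drifting.

3. Confirm that richness is not piling up at the maximum your augmented list allows. Enlarge the list if it is.

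4. Continue the chains for a few times their original length, keeping the new draws. Recalculate R-hat and the effective sample size, and check that the interval's endpoints have steadied. A value below 1.1 with overlapping traces will show that the extension was enough for your data.

5. Compare each estimate with the 200 known breeders. Convergence does not make an estimate accurate. Some real data fitted with predictors give wide, inflated totals, while a bird survey fitted without them can give a fairly narrow interval that is too low.

6. Present the observed count, both intervals and their final R-hat values. Describe any excess over the observed count as an indication that species may have gone unrecorded, and keep the national list as your reference for how many breed.

Go ahead and queue the longer runs for both models.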